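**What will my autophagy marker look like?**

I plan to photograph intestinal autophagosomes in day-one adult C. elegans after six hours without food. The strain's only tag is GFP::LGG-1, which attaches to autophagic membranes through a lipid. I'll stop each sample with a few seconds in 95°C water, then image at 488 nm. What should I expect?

**Best answer**

Bleed-through between tags is the usual worry with puncta, but you have only one tag.

More relevant is that a destructive step precedes detection of something small and tethered. Such signals often last longer than the specimen does. Spiders stored in ethanol for years can still give sequenceable RNA, probably because dehydration protects it. Your tethered GFP is the potential survivor, and assuming that it has cooked would lead you to dismiss real puncta as debris.

Expect autophagosomes against a much darker gut. Brief heat fixation nearly abolishes granule autofluorescence at 488 and 561 nm, while reporters anchored in autophagic membranes generally keep their brightness and position. The mechanism is unknown and the evidence is limited. Soluble GFP preserves poorly, so don't interpret the diffuse pool. Cool promptly, then compare pattern and brightness with live siblings in granule-free regions at identical settings. Heated untagged worms should show almost no spots.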